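When an uncertain part of a model is held fixed, its error passes into the parts allowed to vary. The fit may look excellent throughout.

Consider neutron scattering from microemulsions, analysed as though oil met water at a single fuzzy step. With sugar surfactants, the headgroups probably form a layer of their own. Probably because it has no term for that layer, the model can make the interface too smooth and too extensive.

Likewise, remembered dot positions drift toward certain regions of a picture. An analyst who permits four attracting points gets four, even if there are more, and their coordinates become compromises between the real regions. These cases share a logic of fitting, with no common physical mechanism.

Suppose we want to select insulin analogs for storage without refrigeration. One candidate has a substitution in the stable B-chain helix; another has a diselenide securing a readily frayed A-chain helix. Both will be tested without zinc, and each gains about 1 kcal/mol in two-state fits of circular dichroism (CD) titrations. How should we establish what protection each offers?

The fixed element is the number of states, equivalent to the one step or four points. The adjustable element is the free energy. Because the frayed helix contributes ellipticity, delaying its melting probably raises that energy without much affecting the core. We could wrongly declare the candidates equivalent. Unlike the memory analyst, we need not map a whole distribution, since hydrogen exchange lets us examine the core directly.

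CD can greatly overstate global stabilization when the modified helix is labile. Expect roughly fivefold core slowing for the B-chain candidate but, on sparse evidence, little for the diselenide. Run the latter on the parent's schedule, adding early spectra to seek larger effects around the bridge. Under EX2 conditions, rank global stability by the most protected amides. Test proteolysis and fibrillation before rejecting either, since a small core gain can accompany useful protection.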